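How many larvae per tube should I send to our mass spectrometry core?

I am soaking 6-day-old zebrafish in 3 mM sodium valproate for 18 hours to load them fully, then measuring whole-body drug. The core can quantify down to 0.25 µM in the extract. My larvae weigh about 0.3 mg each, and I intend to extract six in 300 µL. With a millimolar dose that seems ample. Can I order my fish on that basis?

Your 18-hour soak uses larvae old enough to have functioning livers and kidneys, so they may be far from fully loaded. Uptake and clearance can shift during exposure. Valproate, being mostly ionized, may reach just 2–3% of the bath at an hour and then drop by about two thirds overnight, back to its five-minute level.

Size your pools with this formula, taking 1 mg of tissue as 1 µL:

Extract concentration = tissue concentration × pooled mass / extract volume.

Equilibration with the bath would give 3,000 × 1.8 / 300 = 18 µM. At a more realistic 1%, you get 0.18 µM, which is below the core's limit. To cover tissue levels down to 0.1% of the bath, use about 30 larvae in 100 µL, giving 3 × 9 / 100 = 0.27 µM.

Not every lab sees the same pattern, so try 5 minutes, 1 hour and 18 hours before placing the full order. Calibrate in larval matrix, and include larvae that are dipped and immediately washed to measure carryover.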